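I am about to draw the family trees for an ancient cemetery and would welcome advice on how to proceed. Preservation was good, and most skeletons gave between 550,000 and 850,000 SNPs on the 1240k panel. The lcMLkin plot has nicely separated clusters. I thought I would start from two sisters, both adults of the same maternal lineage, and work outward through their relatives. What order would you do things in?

Two adult women of one maternal lineage could also be mother and daughter, so your starting point rests entirely on k0, the estimated share of the genome with nothing identical by descent. It should be zero for mother and daughter and around 0.25 for sisters, yet lcMLkin can put the former among the latter with data as good as yours. Neither the rate nor the cause is established, although genotype errors can resemble unshared DNA. You could lose a generation without seeing any contradiction, so do the following for all your first-degree pairs.

First, run GLIMPSE on each person above about 500,000 SNPs separately, followed by ancIBD. Graph how many segments longer than 12 cM each pair has against their combined length. A mother and daughter share virtually all the autosomes in a few huge blocks. Sisters have more blocks, covering around 75%.

Second, take the unimputed pseudo-haploid calls and calculate p, the proportion of n overlapping SNPs that differ, in each megabase. With b as your cemetery's unrelated average, merge windows until sqrt(p(1−p)/n) is comfortably smaller than 0.25b. Sisters step between long plateaus at b, 0.75b and 0.5b, while mother and daughter hold near 0.75b. Put trusted pairs of each kind, with similar coverage, alongside.

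Third, accept the answer if these checks agree, whatever k0 says. If they disagree or are too noisy, leave the type of first-degree relationship open.

Only then draw siblings side by side and parents above children. Barring inbreeding, a daughter is related to her father's kin and her mother is not. Anyone who died before puberty is excluded as a parent, but adult ages cannot settle the order. Leave it undecided if necessary.

Finally, confirm that the drawing predicts everyone's other relationships, and look for runs of homozygosity, since close inbreeding would shift those predictions.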